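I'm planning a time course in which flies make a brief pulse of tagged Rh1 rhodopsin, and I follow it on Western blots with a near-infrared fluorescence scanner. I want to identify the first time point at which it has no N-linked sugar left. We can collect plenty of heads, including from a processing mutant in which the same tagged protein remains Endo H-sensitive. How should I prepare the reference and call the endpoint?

The customary endpoint is the first sample level with a PNGase F digest, but that could be too early if your gel merges the one-sugar and sugar-free forms. A sensitive scanner does not establish that the gel separates them.

Endo H gives you a reference with one GlcNAc per site, and Rh1 treated this way can migrate a little more slowly than after PNGase F. The retained sugar probably explains this, although PNGase F also adds charge by changing asparagine to aspartate. Evidence for the gap is sparse, so test it with your construct and gel.

1. Homogenize and sonicate 20–40 heads from the processing mutant in denaturing buffer. Modify the New England BioLabs protocol by raising that buffer to a final 1% SDS and incubating for 4 hours at 22°C.
2. Reserve an untreated aliquot, and take separate Endo H and PNGase F digests to completion. Add nonionic detergent ahead of PNGase F, which SDS inhibits.
3. Bring everything to the same final buffer, stop the reactions and pool part of each digest.
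4. Load untreated protein, the two digests and the pool in adjacent lanes, in duplicate. This is the essential check, because a repeatable doublet within one lane cannot be blamed on uneven running between lanes.
5. If the pool splits, run your time points beside both references, and digest each time point with each enzyme as well. Include asparagine-to-glutamine and asparagine-to-aspartate site mutants if you need to tell sugar from charge.
6. If the pool stays single, try improving the separation or move to mass spectrometry.

On a gel that passes, choose the earliest sample that matches the PNGase F product and moves with neither enzyme. Describe it as consistent with having no N-glycan, and confirm it by mass spectrometry if the timing is a central claim.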